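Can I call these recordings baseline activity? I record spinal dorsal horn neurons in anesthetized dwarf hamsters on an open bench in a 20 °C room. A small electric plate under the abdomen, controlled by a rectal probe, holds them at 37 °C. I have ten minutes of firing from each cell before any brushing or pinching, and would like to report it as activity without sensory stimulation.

Best answer: First slide a thin, calibrated probe between belly and plate, over the heating element, once core temperature is stable. That small area supplies the whole animal's heat deficit, so it can become noxiously hot while the controller displays 37 °C. Floor-warmed mice can have contact temperatures in the mid-forties, though hamsters need their own measurement. Above about 39 °C, enclose the animal in air near core temperature so the plate runs cooler, then recheck. Until you have measured the original setup, acknowledge possible background heat stimulation in those recordings.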